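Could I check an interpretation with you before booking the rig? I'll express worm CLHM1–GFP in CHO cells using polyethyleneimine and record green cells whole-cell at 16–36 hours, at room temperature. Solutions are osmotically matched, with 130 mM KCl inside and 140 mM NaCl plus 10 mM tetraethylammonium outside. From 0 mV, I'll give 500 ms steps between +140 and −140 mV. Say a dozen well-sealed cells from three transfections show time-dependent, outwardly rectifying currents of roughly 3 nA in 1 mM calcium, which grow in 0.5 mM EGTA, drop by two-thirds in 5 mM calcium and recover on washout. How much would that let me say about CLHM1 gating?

Let's start with what else could give us 3 nA. CHO background currents are usually tens to a few hundred picoamps, so we'd need roughly ten times that or more. Osmotic matching limits swelling-activated chloride current. A magnesium-free pipette could unmask TRPM7-like current, but that is essentially instantaneous during a step. Polyethyleneimine can damage membranes and EGTA can loosen seals, yet the resulting leak would be nearly linear, without these kinetics. GFP-only cells taken through the same solutions should show how small this background is.

Next, what do the ingredients do to the channel itself? Sodium, potassium and chloride can all pass through its wide pore, which matters for selectivity but leaves our gating argument intact. Tetraethylammonium suppresses potassium channels, and since it is present throughout, it is an unlikely source of the calcium response. GFP and room temperature may influence the exact rates, although that temperature suits a worm protein. EGTA releases protons when it binds calcium, so we set the pH last. Calcium also screens surface charge, but a shift of roughly 10 mV would hardly remove two-thirds of a strongly activated current.

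Then we have the pipette. With roughly 5 MΩ of uncompensated series resistance, 3 nA costs us 15 mV, and more in EGTA. That would bias a fitted midpoint, so we compensate, but it tends to understate both rectification and calcium inhibition.

So we could reasonably say that CLHM1–GFP forms functional surface channels that are activated by depolarization and reversibly inhibited by extracellular calcium. If the relaxations persist in EGTA, voltage dependence doesn't require external calcium. Amplitudes alone won't separate a gating shift from pore block or identify a calcium site, so let's include a fixed tail step and compare activation curves, treating them as isochronal if 500 ms doesn't reach steady state. We can book the rig.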